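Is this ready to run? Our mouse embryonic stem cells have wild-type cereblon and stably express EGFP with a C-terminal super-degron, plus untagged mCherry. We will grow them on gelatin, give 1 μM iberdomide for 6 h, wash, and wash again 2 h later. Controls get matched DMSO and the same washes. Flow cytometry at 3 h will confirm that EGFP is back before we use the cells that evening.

Many people would ask whether solvent and repeated handling disturb stem cells, but your matched controls account for both. My concern is that you take one early look at recovery from a strong treatment and assume that the trend continues. A dose far beyond what an effect requires can go on acting after its removal, perhaps because the cells retain some, and an initial rebound cannot tell you that it has finished.

Your strong treatment is the micromolar iberdomide, and your early look falls just where the result is most reassuring. You would record the reporter as restored, then use the cells when it had dropped again.

In these cells, dose decides whether washout works. After 0.1–1 μM, tagged EGFP climbs at 3 h and slips back by 6 h, and a second wash at 2 h does not prevent it. Although mouse cereblon has a reputation for weak recruitment, 10 nM depletes almost as quickly, with a half-life of 20–40 minutes and about 11–16% left at 6 h. It also lets the signal reach roughly 70% of baseline within 3 h of washout and remain about there at 24 h.

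So change to 10 nM before you run. Add continuously treated wells, and sample before treatment and at 0, 3, 6 and 24 h after washout. Divide background-subtracted EGFP by mCherry, then by the vehicle value. If the 6 h reading is clearly below the 3 h reading, try 3 or 1 nM before adding washes.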